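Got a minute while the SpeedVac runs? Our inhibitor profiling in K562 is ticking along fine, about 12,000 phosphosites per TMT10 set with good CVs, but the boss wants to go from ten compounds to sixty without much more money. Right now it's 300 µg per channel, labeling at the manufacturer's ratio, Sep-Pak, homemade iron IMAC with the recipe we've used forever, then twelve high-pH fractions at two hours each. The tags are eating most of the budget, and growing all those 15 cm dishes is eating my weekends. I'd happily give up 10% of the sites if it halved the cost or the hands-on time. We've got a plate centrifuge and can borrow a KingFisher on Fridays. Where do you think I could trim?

Trim the tags first. The manufacturer's ratio is about 8:1 by weight, and 2:1 works well if you keep things concentrated. Try 100 µg of peptide in 20 µL of 100 mM HEPES, pH 8.5, with 200 µg of TMT in 5 µL of dry acetonitrile. That's about twelvefold less reagent. Confirm at least 98% labeling before quenching.

At that input, 2 to 3 million K562 cells per treatment is plenty, so grow one suspension flask, dose in six-well plates, and use the KingFisher for SP3 cleanup and digestion.

Keep your IMAC, scaling the resin to the load, and pilot one set against existing data. If your resin is Fe-NTA, load half the pilot in 0.5% aqueous acetic acid (about pH 3) and compare yields, since stronger loading buffers can let TMT-labeled phosphopeptides slip through. If you still lose over 10% of sites, try 200 µg. Keep twelve fractions unless instrument time hurts, and include a pooled bridge in every set.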